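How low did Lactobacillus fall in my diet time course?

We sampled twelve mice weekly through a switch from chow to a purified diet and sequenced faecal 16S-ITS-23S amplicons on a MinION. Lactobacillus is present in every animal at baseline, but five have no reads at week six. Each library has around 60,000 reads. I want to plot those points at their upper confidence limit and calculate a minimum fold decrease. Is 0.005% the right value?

Amplicon counts reflect both how abundant an organism is and how well it survives amplification and analysis. Call its recovery relative to the community r. Zero among N reads then gives a 95% bound near 3/(N × r), and your 0.005% silently sets r to one. In long ribosomal amplicon profiles, recovery can be poor enough to erase a genus holding 10% or more of the community.

Baseline detection does not settle the matter, even within one mouse, because the diet could have favoured a strain your workflow misses. Evidence for such losses is limited, reports conflict, and your nanopore protocol may be fine. You can find out as follows.

First, process a defined mixture, ideally of mouse gut strains, exactly as you did the pellets. Every member should turn up, though success says nothing certain about strains outside the mixture.

Second, classify the week-six reads before any length filter, clustering or denoising. Look among unclassified sequences and related genera too. This can reveal software losses, but cannot reveal molecules that never amplified.

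Third, and most important, measure the same baseline and week-six extracts with different primers. Genus-specific qPCR alongside total bacterial qPCR suits your question, and short-read 16S also works. Run extraction blanks and known positives with them.

Fourth, if Lactobacillus stands clearly above the blanks at week six, the MinION zero was false. If it does not, plot the new assay's validated detection limit as a proportion of 16S copies. Calculate the decrease using that assay at both time points.

Finally, if no second measurement is possible, give neither a limit nor a fold change. Mark the points "not detected", list their depths, and explain that the technique can overlook abundant genera. Be cautious about apparent increases in other bacteria too, since losing one genus raises the remaining shares.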